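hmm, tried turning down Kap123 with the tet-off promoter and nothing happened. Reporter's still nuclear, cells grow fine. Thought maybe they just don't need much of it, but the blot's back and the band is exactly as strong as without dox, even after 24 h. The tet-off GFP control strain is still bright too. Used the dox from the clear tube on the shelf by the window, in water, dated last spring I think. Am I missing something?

The dox is almost certainly dead. It degrades in water and light, and this tube has had months of both. With the Kap123 band unchanged and the GFP control still bright, I haven't tested depletion yet.

Possible causes, likeliest first:

1. The stock has gone off. I'll make fresh doxycycline hyclate at 10 mg/ml in water, filter it and freeze foil-wrapped aliquots at -20 °C. I'll use 10 µg/ml, added to cooled medium.
2. The cells didn't divide enough. Dox only stops new synthesis, so stable proteins have to be diluted by growth. I'll start around OD600 0.05 and keep diluting into fresh dox medium to stay below 0.8.
3. The strain is wrong, perhaps with a second KAP123 copy still under its own promoter. That wouldn't explain the GFP, so it only matters if the control switches off and Kap123 doesn't. Then I'd PCR across both junctions and check that the native allele is gone.

The quickest test is to grow the GFP strain overnight with fresh dox, old dox and none. If only the fresh dox dims it, that settles it. I'll run the Kap123 strain alongside and blot at 0, 6, 12 and 24 h, with a loading control and a dilution series of untreated lysate to estimate what's left. If neither strain responds, I'll borrow dox that's known to work and check that the strains carry tTA rather than the reverse version.

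Once the band does drop, normal growth won't be a surprise, because KAP123 is nonessential and Kap121 covers some of its cargoes. The reporter also needs a Kap123-dependent NLS, such as the one from Rpl25, since a classical NLS would stay nuclear regardless. A kap123 deletion would show me the biggest shift I can expect. If depletion turns out too slow or incomplete, I'll switch to an auxin degron.

The old tube goes in the waste after this comparison.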